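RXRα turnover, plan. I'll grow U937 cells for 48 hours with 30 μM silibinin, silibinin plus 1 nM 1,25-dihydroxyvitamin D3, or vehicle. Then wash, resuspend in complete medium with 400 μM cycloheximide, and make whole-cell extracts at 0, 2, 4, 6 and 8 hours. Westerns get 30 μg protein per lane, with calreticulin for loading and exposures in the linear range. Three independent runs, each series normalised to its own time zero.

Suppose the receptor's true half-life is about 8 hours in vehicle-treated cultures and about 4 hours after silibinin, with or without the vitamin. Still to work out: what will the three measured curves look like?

Cycloheximide stops translation within minutes, so the blot follows the loss of receptor already present. With first-order decay, the fraction remaining is 0.5 raised to the power of time divided by half-life. Calreticulin and bulk protein turn over slowly enough to be steady references for 8 hours. Normalising each series to its own time zero removes any difference in starting level caused by pretreatment.

Could death during the chase pass for turnover? The dose is about 110 μg/mL, at the high end of the usual range for short chases, and some U937 cells may enter apoptosis by the later points. But losing cells does not itself reduce receptor per lane, because I load equal protein and correct to calreticulin. A large share of the extract would have to come from dying cells that had lost RXRα preferentially. That is more of a risk in an overnight chase. Here all three arms get the same exposure, and the gap is already well developed by 4 hours, so modest late death should not change the pattern.

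The vehicle curve should therefore read roughly 100, 84, 71, 59 and 50% at 0, 2, 4, 6 and 8 hours. The silibinin curve should read roughly 100, 71, 50, 35 and 25%. The curve for silibinin plus vitamin should lie on top of it, within blot scatter.

On a semilog plot these will be approximately straight lines, with decay constants near 0.087 per hour for vehicle and 0.17 per hour for both treatments. The 2-hour points may overlap within error, so I'll fit all five points for each run and compare slopes across runs. I expect one shallow line and two coinciding lines about twice as steep.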